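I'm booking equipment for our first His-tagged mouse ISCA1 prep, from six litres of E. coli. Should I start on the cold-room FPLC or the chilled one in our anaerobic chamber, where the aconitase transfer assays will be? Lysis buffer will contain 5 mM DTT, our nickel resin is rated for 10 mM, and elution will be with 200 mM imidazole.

Best answer: People will warn you about DTT reducing the nickel, but you're within your resin's rating. Think instead about whether the place where you use a protein should decide where you make it. An assay needs the right chemistry, whereas a purification must also keep protein soluble for hours, and one setting may not serve both.

ISCA1 can precipitate when purified anaerobically, even though ISCA2 behaves well, so the chamber could cost you six litres' worth. In air it can stay soluble with around 80–90% of one transferable [2Fe–2S] per dimer. The precipitation is an unexplained observation on one construct, and experience elsewhere is mixed.

Start in the cold room, and check that choice by running half of the first pellet in the chamber with the same buffers. Iron content won't tell you whether air has changed the cluster's type or site, so compare UV-visible spectra first, looking for bands at 320 and 420 nm. If the traces match, go by soluble holoprotein recovered. If they don't, prefer the chamber. If the chamber yields nothing, verify the cluster type by whole-cell Mössbauer. Keep your chamber booking for the assays regardless.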